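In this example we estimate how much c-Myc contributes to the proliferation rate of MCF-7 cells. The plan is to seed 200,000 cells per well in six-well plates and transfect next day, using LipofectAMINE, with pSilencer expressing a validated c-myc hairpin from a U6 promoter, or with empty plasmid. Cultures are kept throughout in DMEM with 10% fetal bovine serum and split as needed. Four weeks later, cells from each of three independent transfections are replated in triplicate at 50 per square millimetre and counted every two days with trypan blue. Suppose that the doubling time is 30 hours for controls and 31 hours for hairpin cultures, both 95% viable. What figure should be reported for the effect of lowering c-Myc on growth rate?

Taken at face value, the doubling times imply a growth rate about 3% lower. But would the counted cells still contain the hairpin? They were transfected once and kept without selection, and the plasmid is not maintained as a replicating episome in MCF-7 cells. Four weeks at 30 hours per doubling is roughly 22 doublings, enough to dilute it several million-fold. Knockdown would fade within about a week or two, and c-Myc would recover. Rare integrants would contribute little, and any cells slowed by the hairpin would be outgrown by their untransfected neighbours.

The comparison is therefore almost certainly between two populations with normal c-Myc, and similar doubling times are expected however much growth depends on it. The experiment should be repeated with counts over the first few days after transfection, or with a selected, inducible hairpin line, confirming knockdown by immunoblot during counting. No figure for the effect of lowering c-Myc can be reported from these data.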